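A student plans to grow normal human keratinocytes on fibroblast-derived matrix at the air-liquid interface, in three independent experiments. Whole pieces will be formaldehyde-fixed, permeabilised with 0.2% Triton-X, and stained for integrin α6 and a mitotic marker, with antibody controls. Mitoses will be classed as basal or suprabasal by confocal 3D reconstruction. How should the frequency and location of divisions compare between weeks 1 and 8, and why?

A keratinocyte newly lifted to the air has plentiful matrix contact, nutrients and fibroblast signals from below, and little tissue above it. It responds much as it would in a healing wound, cycling rapidly, and some daughters leave the basal layer before finishing their last division. By week 8, provided the culture remains healthy, a basal cell sits among crowded neighbours beneath a mature barrier and needs only to replace cells lost to cornification.

Culture itself could therefore encourage suprabasal division. This is most plausible at week 1, when it forms part of the regenerative behaviour being compared. To erase the contrast, wound-like activation would have to persist almost undiminished for two months, which is unlikely on a fibroblast-derived matrix that supports long-term maturation. Assigning the same suprabasal percentage to normal skin would require skin samples, but comparing culture ages does not.

The cell must also still be in mitosis when fixed. Mitosis lasts roughly an hour, so a few minutes of transfer followed by fixation of a thin piece should change little. Afterwards, the thicker week 8 cornified layer could impede antibodies and hide divisions. However, antibodies can also enter through the matrix and cut edges, and continuous basal integrin α6 staining across the imaged area would argue against serious exclusion. That outline, viewed in three dimensions, also distinguishes a rounded cell still attached to the basement membrane from a truly suprabasal one.

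Mitoses should be clearly more frequent at week 1 than at week 8, per unit area or per basal cell, because tissue building gives way to maintenance. Most should be basal at both times, since matrix adhesion supports proliferation and detachment promotes differentiation. A suprabasal minority is expected, more numerous early and probably persisting at a low level at week 8, although its share need not fall as much as its number.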